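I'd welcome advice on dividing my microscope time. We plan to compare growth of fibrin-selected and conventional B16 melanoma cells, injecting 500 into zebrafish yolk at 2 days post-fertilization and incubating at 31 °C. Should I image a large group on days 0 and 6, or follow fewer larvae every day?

The first schedule leaves a long blind stretch, in which something can accumulate and be removed without trace. In bacteria making the brown pigment pyomelanin, the precursor can peak at first color and be gone from dark cultures, probably through oxidation.

Your day-6 larvae could be like those dark cultures. Fibrin-selected cells can reach about 250% of starting burden by day 3, against 170% for conventional cells, before both fall sharply by day 4, possibly from host rejection. You could miss the very growth you want to compare.

Choose daily imaging, but don't count on a peak. Labs report rising, flat and falling yolk burdens, even with cells that grow elsewhere. First pilot both cultures in yolk and perivitelline space, plotting area times mean intensity relative to day 0. If a peak emerges, fix that day for your main comparison.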